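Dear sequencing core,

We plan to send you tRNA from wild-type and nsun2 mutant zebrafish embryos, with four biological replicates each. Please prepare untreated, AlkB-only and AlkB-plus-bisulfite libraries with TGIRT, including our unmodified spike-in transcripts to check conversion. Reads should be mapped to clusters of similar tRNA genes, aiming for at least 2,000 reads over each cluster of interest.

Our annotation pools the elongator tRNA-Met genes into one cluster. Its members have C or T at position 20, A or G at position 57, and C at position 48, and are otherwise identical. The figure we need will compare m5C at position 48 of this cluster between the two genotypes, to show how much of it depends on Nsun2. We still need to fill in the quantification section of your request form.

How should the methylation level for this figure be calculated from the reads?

Bisulfite makes an unmethylated C read as T while leaving m5C as C, so my first concern with a pooled cluster is whether any member already has T at the site being scored. Such a gene would masquerade as unmethylated RNA. Your cluster does have a C/T difference, but it lies at position 20. Every member has C at position 48, so a T there should represent conversion, apart from rare sequencing errors.

I next wonder whether the variable positions could bias which reads we count. Conversion largely erases the distinction at position 20, which would matter if you wanted to assign reads to individual genes. With bisulfite-aware mapping to one cluster, allowing either base at position 57, all members should be counted. The result will be weighted by their abundance in the library, which suits a figure about the cluster as a whole.

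Other modifications could stop reverse transcription before it reaches the site, particularly m1A58, which the enzyme meets first. AlkB treatment and TGIRT should largely deal with that, and reads that stop short simply do not enter the calculation. The untreated and AlkB-only libraries cannot measure m5C, because it reads as an ordinary C in both, so I see no reason to use them as a denominator.

Incomplete conversion would look like methylation and could suggest a residual signal in the mutant. Your unmodified spike-ins already provide the check for that. Depth does not worry me either, since 2,000 independent reads across the site give a sampling error of about one percentage point at worst.

I am therefore confident that the standard calculation is right here. On the form, please request the number of C reads divided by the number of C plus T reads at position 48, using the AlkB-plus-bisulfite libraries and pooling the cluster separately within each biological replicate. Plot the four values for each genotype, with the spike-in conversion rate reported alongside. The drop from wild type to mutant, divided by the wild-type level, estimates the share that depends on Nsun2.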